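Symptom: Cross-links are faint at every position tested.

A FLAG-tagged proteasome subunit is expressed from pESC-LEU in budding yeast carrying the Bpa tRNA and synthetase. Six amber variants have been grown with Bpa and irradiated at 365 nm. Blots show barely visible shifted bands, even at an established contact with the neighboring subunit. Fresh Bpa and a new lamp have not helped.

Suspect the vector. pESC-LEU carries a leucine tRNA gene beginning 463 nucleotides before the LEU2 start codon, and it reportedly impairs Bpa incorporation severely. Better illumination cannot rescue protein that lacks Bpa. After checking that HpaI and SfoI cut nowhere else, remove the segment between their sites and religate the blunt ends. Verify the junction and growth without leucine, then rebuild the variants in this backbone. The effect has not been quantified, so compare your established contact in the old and new plasmids. Check other LEU2 vectors for this gene too.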